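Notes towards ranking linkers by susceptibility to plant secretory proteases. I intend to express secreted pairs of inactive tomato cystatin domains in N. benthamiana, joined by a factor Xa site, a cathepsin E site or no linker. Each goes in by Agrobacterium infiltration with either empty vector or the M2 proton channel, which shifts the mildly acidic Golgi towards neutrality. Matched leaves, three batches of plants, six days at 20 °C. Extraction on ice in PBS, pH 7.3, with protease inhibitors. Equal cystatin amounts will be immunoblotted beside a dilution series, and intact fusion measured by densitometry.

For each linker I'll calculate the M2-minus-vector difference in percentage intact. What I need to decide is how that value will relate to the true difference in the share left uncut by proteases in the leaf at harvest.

The obvious reading is that the measured difference estimates the difference in the leaf directly. With equal total cystatin loaded, the full-length band reports the share still uncut, and a positive M2-minus-vector value means that more linker survived with M2.

Cutting after harvest could undo this. Grinding mixes the fusion with proteases from other compartments, and any cleavage in the tube would be scored as cleavage in the leaf. To matter, however, it would have to remove a substantial share of intact protein during a short extraction on ice, with inhibitors present, at a pH unfavourable to the many vacuolar and apoplastic proteases that prefer acid. The protein in the leaf has had up to six days at 20 °C without those protections. Both treatments also enter the same buffer, so the pH difference caused by M2 does not persist in the extract. Even a shared 5% loss would only turn true values of 60% and 30% into 57% and 28.5%, shrinking a 30-point difference to 28.5, which is well within ordinary blot scatter.

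The dilution series keeps the densitometry within its usable range, and the no-linker fusion shows whether anything changes independently of the inserted sites.

The straightforward reading holds. Each value should match the true difference at harvest in sign and approximately in size, and I will compare linkers on that basis, using the spread across the three batches as the uncertainty.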